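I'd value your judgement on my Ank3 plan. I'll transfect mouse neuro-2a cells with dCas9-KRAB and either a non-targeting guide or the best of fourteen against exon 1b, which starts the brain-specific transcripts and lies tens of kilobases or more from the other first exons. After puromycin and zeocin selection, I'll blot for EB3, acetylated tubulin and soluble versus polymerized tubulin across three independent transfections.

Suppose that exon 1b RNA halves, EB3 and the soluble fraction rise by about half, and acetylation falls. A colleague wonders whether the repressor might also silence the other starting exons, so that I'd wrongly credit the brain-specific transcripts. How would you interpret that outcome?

The first comparison I want is between the repressor's reach and the spacing of the promoters. dCas9-KRAB works best within several hundred bases of a start site, and its effect generally fades over one to a few kilobases. The other first exons are tens of kilobases or more away, roughly ten times that range or further. KRAB-induced chromatin can sometimes spread further, and promoters can contact one another, but that would have to repress a distant promoter substantially when the directly targeted one is only halved. I think that unlikely here. Nor should bound dCas9 be a major obstacle to transcripts arriving from upstream, since it is a weak roadblock to mammalian polymerase. RT-qPCR for the other first exons would answer your colleague cheaply.

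Next I ask whether halving an RNA can plausibly produce changes this large. Selection takes days, allowing existing ankyrin-G to be degraded and diluted by divisions occurring roughly daily. A scaffold protein can be limiting at half its normal supply. If soluble tubulin began at, say, 40% of the total, a rise by half would take it to 60% and reduce polymer by a third. That is substantial but feasible, and it fits lower acetylation, which marks long-lived microtubules. Both guide groups undergo the same selection, so antibiotic stress should largely cancel.

I would interpret the outcome as evidence that partial repression of the brain-specific exon 1b transcripts shifts these cells towards less stable, less polymerized microtubules. Higher EB3 is consistent with greater dynamics, although a blot does not measure growth at microtubule ends. A second effective guide would be the usual confirmation of sequence specificity, but silencing of the distant first exons is not a good reason to withhold that attribution.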